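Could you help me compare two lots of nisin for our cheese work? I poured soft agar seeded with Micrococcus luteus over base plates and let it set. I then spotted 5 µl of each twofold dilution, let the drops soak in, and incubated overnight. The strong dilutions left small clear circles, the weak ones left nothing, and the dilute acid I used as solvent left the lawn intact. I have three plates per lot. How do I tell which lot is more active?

You can read each circle as the effect of the drop you put there and calculate an ordinary endpoint titer.

Position becomes unreliable when molten agar is poured over a poorly diffusing peptide already lying on the plate. The flow can apparently carry that material away, leaving streaks and stray patches of inhibition. Your soft agar had set before any nisin touched it, so there was no pour to move the samples. You have no need to vary the pouring direction or give each sample its own plate.

1. Choose one endpoint rule, such as complete clearing under the drop, and apply it to both lots.
2. On each plate, find the greatest dilution that meets the rule.
3. Divide its dilution factor by 0.005 ml to obtain arbitrary units per ml.
4. Compare the median titers, correcting for any difference in the mass dissolved per ml.

Your solvent control argues against acid as the cause of clearing. If the lots differ by only one twofold step, repeat with finer dilutions before calling either one stronger.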